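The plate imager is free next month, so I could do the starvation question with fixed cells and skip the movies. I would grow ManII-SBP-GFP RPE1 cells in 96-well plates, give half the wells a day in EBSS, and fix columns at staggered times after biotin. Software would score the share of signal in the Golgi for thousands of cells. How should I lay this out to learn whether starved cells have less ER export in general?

Thousands of cells will make the delay precise, but a fixed time course still counts from biotin addition, with uptake and unhooking included. After 24 hours in EBSS, this reporter stays late in RPE1 cells while SLF-released ss-DsRed and endogenous ERGIC-53 return to roughly fed rates. My plate would show the delay and hide the recovery. The delay might come from release or from ManII transport itself, and filling spare rows with other RUSH cargoes couldn't exclude the former.

Those rows should go to ss-DsRed instead, fixed at intervals after 50 µM SLF. I also need a trigger-free measure, so I'll book some live imaging after all, to follow SNAP-tagged endogenous ERGIC-53 building up at new peripheral sites. Each assay gets fed, 2-hour and 24-hour groups.

I'll reserve fed and starved wells for a much higher biotin dose, since a gap that closes would show release was limiting. If it stays open, ManII goes into the SLF system next. I'll report generally reduced export only if both reporters and ERGIC-53 slow together.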